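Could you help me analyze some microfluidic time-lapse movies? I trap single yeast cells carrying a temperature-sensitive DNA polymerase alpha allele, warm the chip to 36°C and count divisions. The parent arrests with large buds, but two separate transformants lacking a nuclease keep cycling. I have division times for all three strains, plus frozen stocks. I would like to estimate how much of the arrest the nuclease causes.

Blot the polymerase in the exact strains you filmed before modeling division times. Warm them and a wild type to 36°C until the parent loses its protein, and compare bands against a loading control. Movies cannot distinguish cells that tolerate low polymerase from cells that have recovered it. Nor does a second transformant settle this, because mutagenic alleles can repeatedly generate suppressors that outgrow their neighbors. If the band returns, hold off attributing arrest to the nuclease. Whichever result you get, check that continued cycling follows the deletion through a backcross.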